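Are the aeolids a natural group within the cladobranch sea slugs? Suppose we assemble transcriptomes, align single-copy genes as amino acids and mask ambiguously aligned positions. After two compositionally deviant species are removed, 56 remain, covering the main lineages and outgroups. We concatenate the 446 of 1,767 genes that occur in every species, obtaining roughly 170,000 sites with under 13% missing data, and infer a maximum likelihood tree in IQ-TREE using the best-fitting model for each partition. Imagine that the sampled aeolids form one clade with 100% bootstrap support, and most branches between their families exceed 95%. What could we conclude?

A natural group consists of an ancestor and all its descendants, so the test is whether the aeolids form a clade that excludes the other cladobranchs. With the main lineages and outgroups sampled, they had ample opportunity to fall apart, and they did not.

Could the gene filter or substitution model have produced this result? For that to happen, a systematic bias would have to outweigh the true signal across 446 genes. The usual sources have been limited here: missing data are few, ambiguous positions are masked, compositionally deviant species are gone, and models are fitted by partition. Requiring genes to occur in every species discards data, but roughly 170,000 sites remain, with no evident reason to favour an aeolid grouping. Different settings would most likely shift the short, weakly supported branches.

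We could conclude that the sampled aeolids are monophyletic, giving strong support to aeolids as a natural group within Cladobranchia. Most relationships between their families are also well supported, while the few weaker branches remain provisional.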